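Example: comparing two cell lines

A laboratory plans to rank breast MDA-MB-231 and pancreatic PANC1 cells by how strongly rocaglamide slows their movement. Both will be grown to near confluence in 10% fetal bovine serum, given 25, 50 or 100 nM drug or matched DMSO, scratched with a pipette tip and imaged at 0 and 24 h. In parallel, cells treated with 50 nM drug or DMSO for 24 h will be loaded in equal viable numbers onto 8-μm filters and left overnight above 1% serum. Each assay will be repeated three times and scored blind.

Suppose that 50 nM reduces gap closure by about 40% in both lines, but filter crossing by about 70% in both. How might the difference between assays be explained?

The natural explanation is that the assays differ in both drug exposure and the task set for the cells. Rocaglamide inhibits translation, so its effects build as existing proteins turn over. Scratched cells begin moving with their motility machinery intact, whereas cells on the filters have already had 24 h of treatment. Crossing a filter also requires individual cells to reattach, polarise and squeeze through pores, which may be more sensitive than spreading into an open gap.

Could slower division be producing the difference instead? The drug may well inhibit proliferation at 50 nM, but loading equal viable numbers removes any growth difference from the pretreatment. With doubling times of roughly 30 to 40 h, controls could increase by about 1.3- to 1.4-fold overnight, and probably less in 1% serum. Even complete arrest would therefore lower the treated count by only about 25 to 30%, and correcting for that would leave crossing reduced by nearly 60%. Division has more opportunity to contribute during 24 h in 10% serum, so it is at least as likely to inflate the scratch result, and cannot reasonably explain the stronger effect on filters.

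The first explanation holds. Rocaglamide impairs movement, and the larger filter effect plausibly reflects longer exposure and a more demanding task, although this design does not separate those two contributions. At 50 nM, neither assay ranks one line as more sensitive than the other.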